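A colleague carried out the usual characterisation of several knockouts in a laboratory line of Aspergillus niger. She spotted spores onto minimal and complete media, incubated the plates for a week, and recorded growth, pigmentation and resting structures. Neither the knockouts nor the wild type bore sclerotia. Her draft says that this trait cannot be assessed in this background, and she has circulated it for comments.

The trait can be assessed, although her plates could not reveal it. The detergent Triton X-100 induces plentiful sclerotia in this normally barren background, provided the base medium is suitable. Supplementing her minimal or complete plates would not work. She should pour malt extract agar containing 10 mL Triton X-100 per litre, spread roughly 25–100 conidia on each plate, and grow them for six days at 30°C. She can then count sclerotia per isolated colony under a stereomicroscope, alongside the wild type. A knockout's zero counts only if it grows adequately and the wild type responds.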